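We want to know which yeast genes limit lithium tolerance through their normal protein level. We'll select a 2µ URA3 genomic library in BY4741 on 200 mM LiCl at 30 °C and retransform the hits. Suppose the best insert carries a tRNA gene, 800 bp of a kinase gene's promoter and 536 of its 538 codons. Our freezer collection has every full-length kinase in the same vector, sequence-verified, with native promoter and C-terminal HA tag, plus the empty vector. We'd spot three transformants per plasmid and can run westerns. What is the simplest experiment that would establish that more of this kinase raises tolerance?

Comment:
The tempting move is to pull the full-length clone from the freezer and spot it against empty vector. That would remove the tRNA gene, which is a possible cause of the phenotype, and retransformation already deals with a chromosomal suppressor. We are not much troubled by the promoter, since 800 bp covers most yeast regulatory regions, or by variable 2µ copy number, which three transformants should expose.

The two missing codons look just as harmless, because we usually assume that a protein's last residues matter little. The same assumption underlies a collection tagged uniformly at the C terminus. But some proteins keep their targeting signal exactly there, and 538 residues is the length of Yck1, a casein kinase whose terminal pair of cysteines is palmitoylated to hold it at the plasma membrane. Length alone does not identify our gene, but if this is Yck1, the library insert has lost precisely that anchor. It also lacks its own stop codon, so translation will continue into vector sequence. We may have selected a mislocalized kinase doing something the normal protein does not.

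Would the HA clone settle that? It restores the residues but puts a tag directly after them, which could disturb modification or recognition of the tail. If it gave tolerance, we might simply have two altered proteins behaving alike, and if it failed, we could blame the tag. A western would confirm expression without telling us whether the kinase reaches its proper location. Since our question concerns the amount of normal protein, we need a plasmid encoding exactly that.

We will insert a stop codon immediately after codon 538 in the freezer clone, sequence it, and spot three transformants alongside empty vector and the original hit on uracil-free plates with and without 200 mM LiCl. Better growth specifically on lithium would establish that extra copies of the normal kinase raise tolerance. We cannot predict that result, but we are confident this one mutagenesis makes it interpretable.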